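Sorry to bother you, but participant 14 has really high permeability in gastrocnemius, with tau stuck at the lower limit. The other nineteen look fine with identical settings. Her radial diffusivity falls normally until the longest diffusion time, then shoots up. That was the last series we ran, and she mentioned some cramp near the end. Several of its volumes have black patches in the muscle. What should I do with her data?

You can probably keep her, but that last series needs cleaning or dropping. The black patches are almost certainly signal dropout from the cramping muscle contracting during diffusion encoding. The tensor fit reads lost signal as fast diffusion, so radial diffusivity jumps, and the model responds by pushing tau to its limit and permeability up. Don't use the current estimates or widen the bounds.

Go through the raw volumes of that series, including the low-b images, and mark every one with dropout. Check the preceding series and soleus too, since twitching may have started before she noticed it. Plotting mean gastrocnemius signal for each volume, and comparing repeats of a direction if you have them, helps reveal subtler losses.

Remove the bad volumes before denoising or averaging, along with their entries in the b-value and direction files, then refit the tensor. Six directions is the mathematical minimum, but I would want about ten well-spread ones and a clean low-b image. If the last point returns to the trend, axial diffusivity looks sensible and tau leaves its bound, use that fit.

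If too few volumes survive or the point stays high, drop that diffusion time and fit the rest with your usual settings. The longest time helps constrain size and permeability, so refit the other nineteen without it as well. If their values barely move compared with the spread between people, include her shortened fit. If they shift appreciably, or her tau remains stuck, treat her gastrocnemius model parameters as missing, while keeping her earlier diffusivities and unaffected muscles. A rescan is only worthwhile if that happens and she can easily return.

Record the cramp and what you removed, apply the same image-based rejection rule to everyone, and run the group result with and without her. And it's no bother at all. Checking the raw images was exactly the right thing to do.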